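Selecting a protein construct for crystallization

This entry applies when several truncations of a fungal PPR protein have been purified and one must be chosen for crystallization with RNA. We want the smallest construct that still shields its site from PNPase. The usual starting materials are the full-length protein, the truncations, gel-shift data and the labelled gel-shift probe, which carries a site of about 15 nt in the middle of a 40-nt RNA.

Compare constructs on a new RNA ending 0–1 nt after the site. The probe's tail can let PNPase run through bound protein, causing you to discard good constructs.

1. Keep the entire motif and a 3′ hydroxyl, so that the protein can bind fully and the enzyme can attack.
2. Allow complexes to form from trace labelled RNA and about 1 µg protein in 15 µL for 20 minutes on ice. Match molar amounts across constructs for fairness.
3. Supply 0.2 µg PNPase for 30 minutes at 25°C. Include 2 mM magnesium and 2 mM phosphate, because it needs both.
4. Normalize full-length RNA to each construct's protein-only lane, because nuclease contamination varies. No shorter band is expected.
5. Include BSA, a dose series and a matched nonbinding RNA, because survival alone does not prove specificity.
6. Advance the smallest construct that protects like its parent. Map any boundary separately with Dis3 and tailed RNA, since flush ends cannot reveal it.
7. Test the parent on the old probe too, because the tail effect is thinly documented and inconsistent between labs.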